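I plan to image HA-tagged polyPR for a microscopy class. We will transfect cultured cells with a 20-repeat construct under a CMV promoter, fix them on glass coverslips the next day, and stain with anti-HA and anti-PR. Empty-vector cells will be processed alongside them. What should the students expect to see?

Best answer: Both your readouts depend on one fixed specimen, and tests with that kind of overlap can miss something together. Two different stains of a blood culture can both overlook yeast, possibly because the sampled liquid contains none of the cells.

For that to happen here, fixation would have to leave too little recognisable polyPR for either antibody. Something like this probably affects very long polyPR made from an endogenous promoter in mice, where sections can be blank although transcripts and denatured lysates show expression.

Your construct, however, is short and strongly overexpressed, and that form is known to stain. Expect nuclear signal in the transfected cells. Fix, permeabilize and stain as usual, add a DNA counterstain to outline the nuclei, and set the background using your empty-vector coverslips.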